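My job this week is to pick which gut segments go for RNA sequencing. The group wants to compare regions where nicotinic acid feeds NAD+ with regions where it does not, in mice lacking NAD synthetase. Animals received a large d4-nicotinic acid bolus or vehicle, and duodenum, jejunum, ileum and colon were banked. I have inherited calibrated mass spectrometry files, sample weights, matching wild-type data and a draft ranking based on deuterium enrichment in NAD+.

I must first rebuild the ranking on how much total NAD+ each knockout segment gained over vehicle. Enrichment could put my best responder among the negatives and spoil the sequencing comparison. Without synthetase, the dose may still work through nicotinic acid riboside (NAR): BST1 removes the deuterated base and installs native nicotinamide, so the nicotinamide riboside (NR) and subsequent NAD+ look entirely endogenous.

I'll correct for natural abundance, put M+0 through M+4 into nmol/g, and subtract vehicle means from dosed means within each segment and genotype. I want intervals on the total, labeled and unlabeled differences. Clear total gains count as responders, tight intervals around zero count as nonresponders, and the rest stay unclassified.

Then I'll inspect NAR, NR and nicotinamide labeling. Where M+0 accounts for the gain and both heavy NAR and light NR climb, I'll write "exchange supported." Without those intermediates, I can't exclude lower consumption.

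Little is known outside the small intestine, so the colon must earn its own classification. I also won't name BST1 as the cause without a double knockout.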